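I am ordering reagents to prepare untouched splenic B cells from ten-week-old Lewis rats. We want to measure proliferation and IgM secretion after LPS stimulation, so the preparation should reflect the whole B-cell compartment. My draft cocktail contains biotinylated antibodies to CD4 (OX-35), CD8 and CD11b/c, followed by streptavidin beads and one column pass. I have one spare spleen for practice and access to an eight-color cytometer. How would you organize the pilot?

Change the order first, because OX-35 will label some of the B cells you want. CD4 is absent from mouse marginal zone B cells but present on the majority in rats, and nearly half of the subset rivals helper T cells in brightness. Your column could retain half or more of these cells while letting follicular cells through. Since marginal zone cells respond briskly to LPS, that could distort both readouts.

1. Build the cocktail around anti-CD3 or anti-TCRαβ plus anti-CD11b/c, with no anti-CD4.
2. Stain unseparated cells with each candidate antibody. Examine CD45RA-positive, HIS57-bright marginal zone cells and follicular cells separately, and reject any reagent that binds either.
3. Count both subsets before and after the column, and calculate recovery as absolute output divided by absolute input.
4. Accept the protocol when purity is adequate and the two recoveries are similar. Purity alone cannot reveal a missing subset.

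The loss on beads is a prediction from staining. To check it, run part of the spare spleen with anti-CD4 added.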